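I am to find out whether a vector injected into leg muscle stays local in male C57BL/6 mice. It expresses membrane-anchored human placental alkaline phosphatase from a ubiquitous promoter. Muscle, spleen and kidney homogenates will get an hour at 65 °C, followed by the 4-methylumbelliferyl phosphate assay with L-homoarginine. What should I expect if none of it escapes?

To predict zero elsewhere, I would have to trust a block to be complete. But a slightly porous block lets plenty through when enough lies behind it. I remember that mice with a toxin receptor gene still held behind a genetic stop can develop liver scarring after weeks of dosing, possibly because the stop leaks across a huge population of cells.

My block is heat plus inhibitor, and behind it sit the native phosphatases. Survivors would look like reporter, and I would record spread that never occurred. That argument doesn't tell me where, but kidney is known to keep high endogenous activity through both steps.

So I expect that kidney may read high even with perfect containment, and I will treat that as probable background. I'll run every organ from several saline-injected mice in parallel, normalize to protein, and calculate treated minus saline with a confidence interval. I'll also reserve tissue before homogenizing. Kidney counts as expressing only if it exceeds its saline counterpart and shows reporter staining or mRNA.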